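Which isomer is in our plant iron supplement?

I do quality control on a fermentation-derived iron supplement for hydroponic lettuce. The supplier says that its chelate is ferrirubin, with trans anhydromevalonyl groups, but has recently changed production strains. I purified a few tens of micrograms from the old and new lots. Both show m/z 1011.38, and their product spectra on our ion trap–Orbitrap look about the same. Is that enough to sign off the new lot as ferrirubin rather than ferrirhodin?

No, because those spectra would look similar even if the supplier had switched isomers. You need to compare the lots after removing the metal.

Try a little of each first to check recovery. Give the aqueous chelate 30 minutes at 60 °C with excess 8-hydroxyquinoline, shake out five times with chloroform, and desalt the water phase on C18. Infuse it and pick the protonated ligand at 958.47, which is 52.91 Da below your present precursor. Begin near 35% normalized collision energy, then adjust it both ways.

Ferrirubin's ligand ejects an internal hydroxyornithine but holds on to its three acyl groups. You should get a big 828.399 (a 130.074 Da loss), plus 716.35 and smaller 759.39 and 629.31. Ferrirhodin's ligand mainly drops acyl groups, 112.052 Da at a time, to give 846.42, 734.37 and 622.32. It also makes a weak 828.410, so use roughly 100,000 resolving power.

Put "geometry assigned by MS/MS" on the certificate. Only a few compounds back this approach, so buy standards before releasing a lot with an in-between pattern.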